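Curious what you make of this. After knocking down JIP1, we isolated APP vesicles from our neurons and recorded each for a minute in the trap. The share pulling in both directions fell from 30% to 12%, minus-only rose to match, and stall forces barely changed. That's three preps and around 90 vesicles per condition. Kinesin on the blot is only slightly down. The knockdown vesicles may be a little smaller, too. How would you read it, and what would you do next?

My best reading is that JIP1 helps keep kinesin engaged on vesicles that also carry dynein. Unchanged stall forces suggest that the motors still pulling are normal, and the blot favors reduced activation, consistent with JIP1's known role in relieving kinesin autoinhibition. However, only 18% of vesicles changed class, so losing kinesin from that subset could also give a small drop on the blot. The steady plus-only share may reflect a JIP1-independent pool.

Size is the main confound, because smaller vesicles may present fewer motors to the microtubule. They also lower trap stiffness, so the force comparison needs per-vesicle calibration. I would first compare size-matched vesicles in your existing data, scored blind, and check that the shift appears in all three preps. Count plus-end pulls per minute too, since rarer pulls can make a bidirectional vesicle look minus-only.

A single placement may also leave active kinesin facing away from the microtubule, though this is uncertain for native vesicles. In both conditions, lift one-way vesicles clear, let them tumble briefly with the trap off, and retest over several placements. Any that switch direction carry both motors.

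Next I would rescue with knockdown-resistant JIP1, alongside a kinesin-binding mutant, and stain individual APP vesicles for kinesin. An unchanged kinesin signal would support activation or positioning, whereas a new kinesin-negative population would support recruitment. If staining is too dim, blot immunoisolated vesicles and normalize to APP. Should wild-type JIP1 fail to rescue, try an independent knockdown before building on the result.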